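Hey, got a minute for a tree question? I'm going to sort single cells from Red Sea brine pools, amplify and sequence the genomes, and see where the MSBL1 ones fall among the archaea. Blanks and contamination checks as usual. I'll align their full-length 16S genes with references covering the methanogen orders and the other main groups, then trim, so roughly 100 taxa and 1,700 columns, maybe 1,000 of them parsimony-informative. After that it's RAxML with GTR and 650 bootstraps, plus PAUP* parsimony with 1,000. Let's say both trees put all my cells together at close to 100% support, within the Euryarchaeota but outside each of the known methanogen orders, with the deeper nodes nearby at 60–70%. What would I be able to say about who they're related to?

I'd start with what happens to the cells before there's a sequence. Dilute sheath fluid can burst brine-adapted cells, and carried-over salt can inhibit amplification, but both cost you genomes without moving the survivors on a tree. Stain, plastic and alkaline lysis likewise mostly affect yield. The reagents can bring their own DNA, though that is mainly bacterial and your blanks cover it. The polymerase can make chimeras if you use multiple displacement amplification, but these form independently in each well. To invent your clade, essentially the same artefact would have to recur across cells, which is very unlikely.

The more serious question is whether 16S itself misleads. Archaeal rRNA varies in GC content, particularly with growth temperature, and similar composition or long branches can pull unrelated lineages together. Standard GTR and parsimony can both fall for that, and trimming doesn't remove it, so their agreement isn't fully independent evidence. It could easily rearrange deep nodes with 60–70% support. To overturn your main finding, though, it would have to pull true members of a methanogen order out of that order despite its references being present. With full-length genes and about 1,000 informative sites, that is unlikely. A quick look at GC content and branch lengths would show whether yours are extreme.

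So you could say that your cells form a strongly supported MSBL1 clade, which 16S places within the Euryarchaeota as traditionally defined, distinct from the sampled methanogen orders. You couldn't name their closest relatives, because those deeper nodes leave the sister group unresolved. Nor would the position tell you whether they make methane. For the sister group, build a concatenated ribosomal protein tree from the same genomes. For metabolism, look for mcrABG and the rest of the pathway, remembering that absence from one partial genome means little.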